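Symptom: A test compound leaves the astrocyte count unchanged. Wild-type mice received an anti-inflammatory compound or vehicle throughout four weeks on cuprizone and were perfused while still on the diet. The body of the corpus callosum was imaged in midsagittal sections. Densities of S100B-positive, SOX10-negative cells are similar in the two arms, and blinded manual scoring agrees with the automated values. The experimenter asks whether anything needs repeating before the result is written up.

A cell count includes only the astrocytes that its marker labels, and for S100B that share depends on location. In lateral callosum, a third or so may be missed, enough to conceal a treatment effect. Midsagittal sections sample the midline, however, where S100B labels almost all GFAP-positive cells during demyelination. Both arms were collected in that condition, so there is no reason to blame the marker or repeat the staining. Write up the comparison with its confidence interval, stating that no difference was detected in midline S100B-positive astrocyte density.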